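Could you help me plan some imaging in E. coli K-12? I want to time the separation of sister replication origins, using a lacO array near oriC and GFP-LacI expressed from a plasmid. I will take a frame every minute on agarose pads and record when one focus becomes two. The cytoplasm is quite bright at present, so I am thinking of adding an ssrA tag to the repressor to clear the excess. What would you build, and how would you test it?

Your ssrA tag would sit on the very protein that has to accumulate at the array. In budding yeast, N-terminally tagged GFP-LacI with the CLN2 degron forms spots about 15 times dimmer than weakly expressed stable protein, even though their backgrounds are about equal. That has not been established for ssrA or for bacteria, but it is worth checking, because a missed sister focus would make separation look late.

1. Start by expressing your present fusion, without ssrA, from a weak or tightly titratable bacterial promoter. Reduce expression until the cytoplasm is acceptably dark.
2. If you still want the ssrA version, build it with the same GFP position and array.
3. Image a few independent transformants of each with identical settings.
4. Select cells with matched cytoplasmic fluorescence, at the low level you will film at, and compare focus intensity above background. Match origin number too, since unresolved sisters look brighter.

If the foci are comparable, either construct is fine. If the stable ones are clearly brighter, drop the tag. I would order the weak-promoter construct first.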